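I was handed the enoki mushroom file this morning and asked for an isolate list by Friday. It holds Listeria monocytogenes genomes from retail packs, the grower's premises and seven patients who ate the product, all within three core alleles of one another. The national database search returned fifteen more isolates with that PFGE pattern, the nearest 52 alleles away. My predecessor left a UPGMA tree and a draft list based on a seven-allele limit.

Allele distances mark an outbreak's edge well when unrelated isolates lie far beyond the variation inside it. They can fail when separate producers carry nearly identical strains, because an outsider may then be closer to a member than other members are. In that situation I would distrust both the limit and UPGMA's equal-rate assumption, and work from clades on a rooted neighbor-joining tree.

Do I have any such neighbor? The mushroom group spans three alleles, and then there is nothing until 52. I could double or triple the limit and get exactly the same list. A different tree algorithm has no borderline placement to resolve, so I see no reason to redo the clustering.

I will keep the draft, with the packs, premises and seven patients in and the fifteen database matches out. The figure legend will give the internal spread and the nearest outside distance. That leaves our standard whole-genome MLST confirmation and a read through the purchase and supplier records before I send it on Friday.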